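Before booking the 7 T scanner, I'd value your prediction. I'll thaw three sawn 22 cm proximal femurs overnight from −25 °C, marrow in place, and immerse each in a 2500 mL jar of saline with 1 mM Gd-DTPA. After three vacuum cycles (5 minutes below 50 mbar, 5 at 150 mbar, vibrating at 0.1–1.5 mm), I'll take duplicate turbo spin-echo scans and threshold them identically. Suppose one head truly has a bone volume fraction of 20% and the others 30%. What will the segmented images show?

Bone is segmented by its lack of signal, so trapped air could be counted as bone. A femoral head occupies roughly 45 mL, meaning that raising 20% to 30% would require about 4.5 mL of false signal void, or perhaps 1–2 mL of gas allowing for susceptibility distortion. Below 50 mbar, bubbles expand twentyfold or more, and repeated cycling with vibration helps them escape. Air also enters mainly at the sawn shaft, far from the marrow-filled head, while spin-echo refocusing limits the surrounding signal loss. A few residual bubbles should fall well short of the required volume.

Trabeculae are roughly 0.1–0.3 mm thick, comparable to likely voxel dimensions, so partial volume and the chosen threshold can shift the apparent fractions by several points or more, often upward. With identical acquisition and segmentation, that bias is largely shared and is unlikely to erase a one-third deficit in bone.

The segmented images should therefore show a visibly sparser trabecular network and a clearly lower bone volume fraction in the 20% head, with the other two similar and the duplicates agreeing closely. The absolute values need not be exactly 20% and 30%, but the difference should be evident.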